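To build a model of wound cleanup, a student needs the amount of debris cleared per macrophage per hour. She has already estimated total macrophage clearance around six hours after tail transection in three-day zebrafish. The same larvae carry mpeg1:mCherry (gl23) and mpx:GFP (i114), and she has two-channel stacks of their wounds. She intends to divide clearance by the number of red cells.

That division could understate the rate by roughly a quarter. Red cells comprise R macrophages plus D neutrophils that also express gl23. For clearance C, she would obtain C/(R + D), which is the true rate multiplied by R/(R + D).

She should score cells evenly filled with both colors in single slices as neutrophils, keep red cells with green inclusions as macrophages, and use C/R. Expect D near 14% of all labeled cells, or 2% with reversed reporter colors. Evidence is limited, so she should count D in each larva.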